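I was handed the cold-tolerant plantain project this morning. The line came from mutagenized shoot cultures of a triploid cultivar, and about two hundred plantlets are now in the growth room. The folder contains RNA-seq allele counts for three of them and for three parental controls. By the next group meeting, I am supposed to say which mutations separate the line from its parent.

My instinct is to keep whatever all three share, but that assumes they are genetically identical. Shoot cultures can pass different cell lineages to different plantlets. If I happened to get one intact plantlet, I would discard a deletion present in most of the room.

So I need three separate comparisons with the parent. I will take sites heterozygous in every control, with depth above 10 and over five reads per allele, and look for losses running through neighboring genes. Comparing controls will give me the noise level. Within each run, I will restore cluster-filtered SNPs and check for remaining fractions near 1/2. Partial losses stay in, since a deletion in a proportion f of cells leaves its unique alleles around (1−f)/(3−f).

Seeing a region once tells me little about its frequency. After checking genomic sequence and copy number, I will genotype roots, rhizomes and leaves from about forty plantlets, with parental controls.

Point markers get their own sheet, where I will require all three to agree, exclude variants in related cultivars and validate in fresh plants.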